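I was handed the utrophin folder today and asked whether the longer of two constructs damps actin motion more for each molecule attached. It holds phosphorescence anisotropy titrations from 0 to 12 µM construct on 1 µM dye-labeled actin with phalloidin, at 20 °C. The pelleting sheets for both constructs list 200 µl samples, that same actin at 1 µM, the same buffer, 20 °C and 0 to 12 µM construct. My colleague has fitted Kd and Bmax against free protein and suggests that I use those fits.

My answer will depend on how much protein was bound in each cuvette, so I should know where those constants came from. Had the spins used more concentrated actin, I would want them repeated for both proteins. Apparent constants sometimes fail on dilution, one construct cannot vouch for another, and accounting for depletion would not rescue the prediction. But the sheets say 1 µM, with everything else matching and the whole titration covered. These fits already describe my cuvettes, and I'll use them as suggested.

First I need v, the number bound per protomer, at each addition. The cuvette concentrations are totals, so I'll solve v = Bmax·F/(Kd + F) together with F = total construct − v × 1 µM. That takes care of the protein removed from solution by binding.

Then I'll read the starting anisotropy r0 and the limiting anisotropy r∞ from every trace and turn them into an amplitude with θ = arccos[−0.5 + 0.5√(1 + 8√(r∞/r0))]. The sample without utrophin gives me θ0.

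With θ plotted against v, I'll fit θ(v) = θsat − (θsat − θ0)(1 − v)^n to each construct, letting the saturated amplitude θsat and the reach n vary. I'll try a straight line too. Unless the curve is plainly better, I have no grounds for calling the effect cooperative.

My table needs one column for θ0 − θsat and another for n, which is only a rough count of protomers influenced. Multiplying them answers the question I was asked, at low occupancy. Keeping them apart shows whether any advantage comes from stronger restraint or longer reach.

I also have to consider whether the filaments are sticking together. I'll request turbidity readings and FRET between donor-labeled and acceptor-labeled filaments, with 20 mM MgCl2 to show what bundling looks like. I won't trust negative FRET alone, since loosely packed bundles might give none. Meanwhile, I can start the fitting.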